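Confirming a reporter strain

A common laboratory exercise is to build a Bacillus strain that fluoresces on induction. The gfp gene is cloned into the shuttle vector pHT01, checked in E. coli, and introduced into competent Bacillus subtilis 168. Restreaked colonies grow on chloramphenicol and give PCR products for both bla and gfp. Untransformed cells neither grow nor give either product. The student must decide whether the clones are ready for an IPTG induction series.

The clones are ready. Such evidence falls short in WB800 and WB800N, whose chromosomes contain a pBR322-derived plasmid with bla, the ColE1 origin, part of tetA and cat sequence. Those hosts give backbone bands on their own, and can become resistant by recombining with a vector without maintaining it as a plasmid.

The recipient here is strain 168, which lacks that insert, as its blank bla reaction reflects. Selection and PCR therefore have their ordinary meaning. Freeze two or three of the purified clones, keep them under chloramphenicol selection, and begin the induction series.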